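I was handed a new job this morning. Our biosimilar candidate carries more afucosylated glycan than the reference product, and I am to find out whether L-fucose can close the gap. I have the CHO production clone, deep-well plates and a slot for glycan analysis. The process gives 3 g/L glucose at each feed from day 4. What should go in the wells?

Small spikes over full glucose could make me discard a sugar that works, so I'll make fucose part of the 3 g/L. Each feed gets f × 3 g/L fucose and (1 − f) × 3 g/L glucose, with f at 0, 0.08, 0.17, 0.33 and 0.67. I want the lowest share that sufficiently reduces complex afucosylation (total afucosylated minus high mannose), since high shares can cost about a fifth of titer. I'll watch residual glucose too. Experience elsewhere is mixed, and ratio, dose and timing remain entangled, so I'll check matching fucose additions with glucose uncut.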